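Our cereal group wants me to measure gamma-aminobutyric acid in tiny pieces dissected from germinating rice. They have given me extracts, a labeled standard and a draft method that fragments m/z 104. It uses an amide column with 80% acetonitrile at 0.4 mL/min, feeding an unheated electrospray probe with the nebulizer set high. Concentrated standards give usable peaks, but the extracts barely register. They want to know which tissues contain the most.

An unheated probe receiving that much acetonitrile catches my attention. Fast flow and strong nebulization could be turning nearly all of this amine's ions into the acetonitrile adduct at m/z 145, leaving 104 empty despite plentiful ionization. I'll watch both masses in column runs while changing each flow. If vigorous drying cannot reverse the balance, I'll quantify from skeletal fragments of 145 and use the labeled standard's matching adduct. That might let me measure several times less. I can't assume it carries over to this analyte, so I'll compare both precursors in dilute rice extract first.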